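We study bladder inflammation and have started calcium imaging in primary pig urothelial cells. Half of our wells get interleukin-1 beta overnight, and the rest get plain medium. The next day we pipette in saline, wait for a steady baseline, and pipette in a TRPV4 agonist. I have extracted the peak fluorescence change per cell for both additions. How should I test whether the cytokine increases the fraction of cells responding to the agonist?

Urothelial cells sense mechanical force, and the cytokine might heighten their reaction to pipetting. Real saline responses would inflate a conventional control threshold and conceal agonist responders.

Pool the untreated saline data and fix a boundary, C, above the noise cluster but below clear responses. In each well, call agonist responses above the smaller of C and that well's saline mean + 3 SD. Report saline responses above C separately, because mechanically sensitive cells can also enter your agonist count. This approach comes from neuronal cultures, so first verify that noise and responses separate in your cells.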